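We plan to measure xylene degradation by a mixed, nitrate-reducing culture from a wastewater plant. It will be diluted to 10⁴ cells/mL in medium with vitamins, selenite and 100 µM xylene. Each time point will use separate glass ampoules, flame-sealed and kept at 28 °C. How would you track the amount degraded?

Most people would worry about xylene escaping through stoppers, but sealed glass removes that route.

I'd look instead at how many processes could contribute to your measurement, since an unselective total overstates any single part. Weighing a seaweed extract's calcium precipitate exaggerates its alginate because other material comes down too.

If you chose nitrite or growth, organisms living on the medium would supply that extra material, and you might report degradation before any occurred.

Dilute benzene enrichments can multiply and form about 0.5 mM nitrite with their benzene untouched, probably using additives such as vitamins. Nitrite then slows as benzene is consumed. I only suspect the same for xylene, so include inoculated xylene-free ampoules, where comparable early nitrite would point to other donors. Measure xylene by gas chromatography in replicate ampoules at each time, and calculate degradation from its loss relative to uninoculated ones.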